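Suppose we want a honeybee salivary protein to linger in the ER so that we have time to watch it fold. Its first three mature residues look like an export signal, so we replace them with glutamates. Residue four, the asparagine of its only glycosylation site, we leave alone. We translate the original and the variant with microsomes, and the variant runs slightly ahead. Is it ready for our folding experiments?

First ask whether it still has its sugar. Acidic residues between the signal cleavage site and a nearby intact sequon can block glycosylation while cleavage proceeds normally. The original can be glycosylated even though its export receptor binds next door during translation, so the variant runs 2–3 kDa lower. Results are mixed across mutants and laboratories, so test yours. Change the asparagine to glutamine in both constructs and compare proteinase K-protected bands on a long gel. An unglycosylated variant lines up with both standards and stays put after Endo H, while the original drops to meet it.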